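How can a protein's commonest partner be missing from the list of things that bind it? I've been reading about a myosin motor that carries calmodulin at most of its sites. Captured on beads and washed, it may yield only a different, tighter partner. Calmodulin probably slips off in the washes. What I take from this is that a finished preparation lists only what could withstand the preparing.

Now for the job on my bench.

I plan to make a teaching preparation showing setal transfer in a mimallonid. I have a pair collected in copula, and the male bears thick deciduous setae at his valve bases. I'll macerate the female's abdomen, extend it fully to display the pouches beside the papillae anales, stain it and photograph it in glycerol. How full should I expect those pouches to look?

The thing I want to display has no attachment to the specimen, so handling may remove it while sparing everything around it. Her own socketed setae resemble the tight partner, any received setae resemble calmodulin, and extension is my wash. It can expel most of the contents, though there is too little evidence to say how regularly. I could well see nearly empty pouches even if they started full, and students would infer that little had passed between the pair.

A biochemist can add calmodulin back and test the motor, whereas refilling a pouch would prove nothing. I must get the picture first. Using a clean dish and separate tools for her, I'll take focus-stacked dorsal and ventral views of the retracted terminalia before brushing or flushing. Then I'll ease the segments out, bottle each side's contents for comparison with his setae, and repeat the views. The class will get both sets of images and the vials.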